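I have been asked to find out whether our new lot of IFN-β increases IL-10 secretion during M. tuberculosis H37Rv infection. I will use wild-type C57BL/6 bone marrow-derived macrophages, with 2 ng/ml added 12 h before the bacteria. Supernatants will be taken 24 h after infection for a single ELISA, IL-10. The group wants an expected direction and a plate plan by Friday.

A 12 h lead makes me stop and think, because it matters for some readouts in these cells. IL-12p40 and TNF-α drop when this dose arrives with the bacteria and rise when it arrives 8 or 12 h sooner, TNF-α less markedly. If I were judging the lot by either, I would need a prediction for each schedule and simultaneous addition alongside.

But my only readout is IL-10, and I am only asked for its direction. It goes up whether IFN-β is added at infection or as much as 12 h before. One prediction is enough, and extra dosing times would use cells without changing the answer.

That leaves a simple plan:

1. I will seed replicate treatment and control wells at equal density from the same preparation.
2. Twelve hours before infection, I will give the treatment wells 2 ng/ml of the new lot and the controls an equal volume of vehicle.
3. I will infect both groups together and handle their medium identically. The controls must be infected, since the bacteria induce IL-10 themselves.
4. I will collect supernatants 24 h after infection and process them under our usual containment procedure.
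5. I will run both groups on the same ELISA plate, diluted to fall within the standard curve.
6. I will compare treated with control wells within each preparation, and repeat with independent preparations to see whether the difference exceeds the scatter.

If IL-10 fails to rise, I will check the lot's activity at this dose, as the schedule gives me no reason to expect a flat response. My write-up will stick to IL-10 and draw no inference about other cytokines.

I will tell the group to expect more IL-10 and book the two-group experiment as requested.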